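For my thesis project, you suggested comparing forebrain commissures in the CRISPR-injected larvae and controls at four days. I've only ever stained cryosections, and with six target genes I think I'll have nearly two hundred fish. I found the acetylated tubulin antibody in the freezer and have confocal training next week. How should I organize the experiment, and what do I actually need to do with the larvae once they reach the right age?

Stain them as whole mounts in tubes, with no sectioning. The eyes and jaw hide the forebrain commissures, and hand dissecting two hundred brains could take two days, so I'd release them in bulk with trichloroacetic acid (TCA) and collagenase. Choose before fixing, since TCA doesn't cross-link and paraformaldehyde-fixed fish may not fall apart.

Pilot on spare wild types, ideally before your confocal training. Yield is uncertain, so compare 10, 15 and 20 minute digests, counting intact brains and checking that both commissures stain continuously.

Then do two or three genes per batch, each with siblings injected with a control guide. Aim for about twenty larvae per gene across at least two clutches. Raise them at 28.5°C, adding 0.003% PTU to all groups from 24 hours to suppress pigment.

1. At four days, anaesthetise in tricaine and fix overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton), ten to fifteen larvae per tube. Wash three times in PBST.

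2. Rock in 1 mg/ml collagenase in PBS at room temperature until they start falling apart, 20 minutes at most. Wash several times, swirl gently in a dish of PBST and collect the brains.

3. Block for an hour in PBST with 5% goat serum and 2% BSA.

4. Rock in primary at 1:1,000 overnight at 4°C, then wash four times for 30 minutes.

5. Add fluorescent secondary at 1:500 (usually anti-mouse, but check your tube) with DAPI overnight at 4°C in the dark. Wash as before.

6. Mount in PBS in a well of layered electrical tape, sliding the coverslip to roll the brain ventral side up. Image the anterior and postoptic commissures at 20x with 1 to 2 µm steps and constant settings.

If recovery is poor, or you need bright-field detail or antigens that TCA damages, fix in fresh 4% paraformaldehyde for 2 to 4 hours and remove the jaw by hand. Those fish can be stockpiled in methanol at -20°C, and need 10 µg/ml proteinase K for about 30 minutes, a 20 minute refix and two to three nights in primary at 1:500. Keep cryosections as a last resort.

Budget 10 to 15 minutes of imaging per fish. Score commissure width and midline crossing blind, recording head size before digestion to catch developmental delay. Confirm editing in unfixed siblings, or clip tails before fixation and process individually if you need matched genotypes.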